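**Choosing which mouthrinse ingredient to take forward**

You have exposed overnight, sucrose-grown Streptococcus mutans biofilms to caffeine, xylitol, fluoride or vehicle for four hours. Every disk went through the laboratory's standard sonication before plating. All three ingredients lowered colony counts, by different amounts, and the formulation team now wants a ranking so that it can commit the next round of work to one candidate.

**Possible fault:** The ranking may partly reflect how well each biofilm held together. Caffeine and xylitol can make established biofilms resist sonication within hours, apparently because the stress-induced lectin GbpC links cells to existing glucans. A routine that suits vehicle disks then leaves aggregates, each forming only one colony. An ingredient that strengthens the biofilm could therefore look like the best killer.

**Remedy:**

1. Screen unfamiliar ingredients by growing liquid cultures with and without them, adding high-molecular-weight dextran to 100 µg/ml and swirling for up to two minutes. Faster clumping warns of toughening. Fluoride also triggers clumping, so keep it under suspicion.
2. Prepare pilot biofilms for every condition, and sonicate them for 4, 8, 12 or 16 cycles.
3. Photograph at least three transmitted-light fields per sample. Divide the area of objects larger than a pair by total cell area. This aggregated fraction understates thick clumps.
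4. **Find the shortest routine that disperses the most resistant condition, and use it on all groups.** This matters most. A starting point borrowed from single-cell imaging is twelve cycles of 10 seconds on and 10 seconds off, at full amplitude in an ice-cold cup horn, with a 5 mm disk in 750 µl of buffered saline. Adjust it for your instrument.
5. Verify that aggregated fractions are similarly low throughout, and that the added cycles have not reduced control viability, or fluorescence if you measure it.
6. Repeat the plating, and rank ingredients by log10(vehicle count/treated count).
7. If cohesion matters to the product, give separate disks the milder routine that just disperses vehicle biofilms, and score the remaining aggregates.

**Limits:** The evidence for sonication resistance is qualitative and comes from one strain background in vitro, and the counting bias is inferred. Glucan-poor biofilms or stress-pathway mutants may not respond. Let your pilot decide for your own strain, doses and biofilm age.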